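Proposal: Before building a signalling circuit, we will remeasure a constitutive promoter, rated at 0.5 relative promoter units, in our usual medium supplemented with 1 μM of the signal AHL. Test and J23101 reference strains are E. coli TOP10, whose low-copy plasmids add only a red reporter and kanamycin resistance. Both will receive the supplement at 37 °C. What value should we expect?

Review: Dosing the comparator gave me pause, since anything that selectively weakens a denominator makes the numerator look stronger. J23101 can be repressed when AHL and its receptor LuxR are both present, and a matched reference then inflates promoter units.

However, that takes both partners, and your strains have no LuxR. E. coli does not encode it, and neither plasmid supplies it. AHL alone does not repress J23101, so the denominator should keep its normal value. Supplement both cultures and divide their synthesis rates as usual. Provided that the test promoter is as constitutive as rated, expect about 0.5.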